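To make certain vaccines, bacteria are given the job of attaching foreign sugar chains to a carrier protein. E. coli K-12 looks ideal because it lacks its own O-antigen chain. Yet leftover genes for that chain can keep most carrier unmodified, possibly through competition for precursors.

Fly geneticists meet a related problem when an inbred control stock hatches badly. A mutation that really harms embryos then appears to add little. In each case, the standard strain helps to determine a result that is attributed to something else.

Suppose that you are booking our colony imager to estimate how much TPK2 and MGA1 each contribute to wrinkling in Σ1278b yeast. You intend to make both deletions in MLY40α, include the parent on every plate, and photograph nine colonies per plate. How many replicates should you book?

All those replicates would descend from one stock, so its peculiarities would never average out. Your parent occupies the position of the bacterial host or inbred fly, although here the error is an overestimate, which more plates would merely make more precise.

MLY40α has a nonsense mutation in RIM15 that is barely visible alone but strongly enhances both of these otherwise weak deletions. Before booking, please make them in MLY41a, with RIM15 verified by sequencing. Keep the controls MATa too, as MATα colonies are separately a little less complex. Then book day-six imaging for several independent knockouts per gene, grown with their parent on yeast extract and peptone agar containing 0.5% glucose.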